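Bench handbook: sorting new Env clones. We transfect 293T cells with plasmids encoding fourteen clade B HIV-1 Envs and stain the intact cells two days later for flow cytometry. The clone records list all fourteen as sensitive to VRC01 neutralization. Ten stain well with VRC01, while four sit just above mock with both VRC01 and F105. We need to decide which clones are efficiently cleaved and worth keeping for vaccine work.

In four clones both signals are near background, so their VRC01/F105 ratios say nothing about cleavage. The glycan at position 197 can shield the CD4 binding site enough that an abundant, cleaved Env barely stains with an antibody that neutralizes it.

1. Measure expression with both 2G12 and PGT121. They bind outside that site and largely ignore cleavage, but either epitope can be missing.
2. Titrate PGT151 and PGT145, which depend on cleavage, alongside non-neutralizing F105, b6 and 39F.
3. Divide each mock-subtracted signal by the mock-subtracted expression signal. Take cutoffs from cleaved and uncleaved controls normalized to the same marker, because no universal values are established.
4. Keep clones with strong PGT151 and weak non-neutralizing binding, however dim VRC01 is. Drop strong non-neutralizing binders as uncleaved or open. Expressed clones binding neither remain unresolved.
5. Compare kept and unresolved clones with their cleavage-defective mutants. Rising non-neutralizing binding at constant expression shows that the epitopes were hidden.
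6. Because staining is indirect, immunoprecipitate plasma membrane Env with a cleavage-independent antibody. Look for gp120 with little gp160 beside an uncleaved control.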